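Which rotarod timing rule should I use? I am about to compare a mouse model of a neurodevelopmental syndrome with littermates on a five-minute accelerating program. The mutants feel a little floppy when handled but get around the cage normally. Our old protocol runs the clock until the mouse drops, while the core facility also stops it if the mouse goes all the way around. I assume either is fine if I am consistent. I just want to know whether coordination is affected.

The floppiness matters, because mice with low tone might keep pace normally yet hang on poorly. The core's rule would hide that difference, while yours would make it look like incoordination. How often lines behave this way is not well established, so check yours by collecting both endpoints together.

Record the first complete passive revolution, leave the mouse on until it drops or reaches five minutes, and count its revolutions on video. Mark trials that hit the limit or had no revolution. Split each total into walking time, before the first revolution, and remaining time, after it. Without a revolution, the whole trial is walking.

Compare total, walking and remaining times and counts in repeated-measures analyses with genotype and sex. If remaining time is often zero, bootstrap whole mice for confidence intervals.

Then see where the groups separate. Reduced walking is consistent with poor coordination. A later gap with fewer revolutions suggests grip or motivation, so weigh the mice and add a wire hang. Call walking spared only if its interval rules out a meaningful deficit.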